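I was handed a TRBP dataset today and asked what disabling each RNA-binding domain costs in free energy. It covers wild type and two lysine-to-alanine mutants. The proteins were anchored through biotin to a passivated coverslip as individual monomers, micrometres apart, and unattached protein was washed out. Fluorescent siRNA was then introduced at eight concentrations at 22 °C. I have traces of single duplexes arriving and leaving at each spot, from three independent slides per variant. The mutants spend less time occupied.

I should fit ordinary one-site binding curves and convert the Kd ratios directly into energies. With TRBP mutants in a gel shift I would hesitate, because protein in solution can apparently multimerize once a domain is disabled, leaving me comparing complexes of different composition. Here each monomer is fixed far from its neighbors, and there is no free protein to join it. Those assemblies cannot form, so a gel filtration series would add nothing to this analysis.

First I'll classify each trace into occupied and empty intervals, applying the same threshold to every variant. Areas without protein will tell me how often siRNA sticks to the surface. I'll also make the routine checks that bleaching is slow relative to departure and that the camera catches the shorter mutant events.

Next I'll calculate the fraction of time occupied at each RNA concentration and fit it to [RNA]/(Kd + [RNA]). With so little protein on the glass, the concentration supplied should be close to the free concentration. If a mutant never gets near half occupancy, I'll note that its constant is less well constrained.

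As an internal check, I'll take the off rate from the reciprocal of the mean occupied time. The on rate is the reciprocal of the product of mean empty time and RNA concentration. Dividing the off rate by the on rate should give roughly the fitted Kd.

Then I'll compute ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. At 22 °C, RT is 2.45 kJ/mol, making each factor of ten worth about 5.6 kJ/mol. I'll fit the slides separately and use their spread for the uncertainty, since spots on one slide share the same preparation.

My summary will list Kd for each protein and ΔΔG for each mutant, described as the cost of those substitutions to a tethered monomer binding one duplex in this buffer.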